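Dear student,

Add acid to certain light-reactive peptides and they set into a gel. You might expect this tighter assembly to help their tails join into a polymer, but the runny neutral solution can react better, probably because the tails need one particular arrangement.

Implant coatings hold a similar surprise. Long water-loving chains make a hydrogel wet perfectly, yet can provoke more scar tissue than a bare surface, probably because they roughen it. Very short chains can prevent scarring. The mechanisms differ, but each process can be driven past its best point. Now to your proposal.

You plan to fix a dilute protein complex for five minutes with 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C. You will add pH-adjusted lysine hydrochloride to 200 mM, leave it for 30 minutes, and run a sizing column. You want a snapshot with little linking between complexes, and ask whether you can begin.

You have also chosen a generous setting with nothing gentler beside it. Your lysine is the acid or the long chain, and a quick stop is what you stand to lose. Lingering cross-linker could join complexes together, and you might mistake them for natural assemblies.

Neither analogy tells you the particular fact that you need. More lysine hydrochloride means more salt, which seems to slow the reaction. Under your conditions colour appears fastest around 50 mM, and 200 mM lags behind even 20 mM.

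Please first try 20, 50, 100, 150 and 200 mM. Include 50 mM with 150 mM NaCl, which should lag too if salt contributes. Read at 437 nm every five minutes for half an hour. Divide by the 24-hour absorbance shared by the high doses, and choose on early conversion. Colour misses some products, so confirm with an aldehyde assay. If you settle on 50 mM, expect only about three-quarters apparent conversion at 30 minutes, and load the column promptly.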